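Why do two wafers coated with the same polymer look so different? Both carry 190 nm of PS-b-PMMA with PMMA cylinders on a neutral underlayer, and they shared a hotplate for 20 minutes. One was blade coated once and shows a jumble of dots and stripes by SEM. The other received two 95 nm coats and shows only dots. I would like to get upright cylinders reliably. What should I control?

Best answer: Chains need to move only a short distance to form domains, so local ordering can outrun mixing across a film. Blade coating can also leave an earlier coat largely intact. Your second wafer therefore probably began ordering as two thin films, and kept that orientation as they joined. This explanation is inferred, but it tells you to control thickness per pass as well as total thickness.

Measure after each pass, and tune concentration, solvent and speed until the increments roughly add. Next, find a single-coat thickness that anneals to vertical cylinders, starting with 95 nm. Stack two such coats before heating, with the expectation that their cylinders will align and connect.

Dots alone do not establish what lies underneath. Cool pieces from both routes below the glass transition after roughly 5, 60, 300 and 1200 seconds of annealing. Load the PMMA with metal oxide, strip the polymer, and view cleaved edges. Adopt the recipe if continuous vertical cylinders persist. Recheck whenever you change polymers, because layering can make PS cylinders lie flat.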